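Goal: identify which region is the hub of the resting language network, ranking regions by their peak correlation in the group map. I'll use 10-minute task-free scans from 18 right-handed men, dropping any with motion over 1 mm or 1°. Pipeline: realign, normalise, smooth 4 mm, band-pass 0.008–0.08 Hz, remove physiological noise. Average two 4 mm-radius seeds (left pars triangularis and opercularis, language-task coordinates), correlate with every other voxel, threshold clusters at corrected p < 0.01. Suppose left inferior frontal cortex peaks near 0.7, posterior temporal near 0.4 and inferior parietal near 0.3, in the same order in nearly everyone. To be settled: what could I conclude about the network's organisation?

Let's start with what goes into the reference signal. Each seed holds about 270 cubic millimetres, roughly ten 3 mm voxels, and both sit in left inferior frontal cortex. If we average two equally variable signals, each correlates with that average at the square root of (1 + r)/2, where r is their mutual correlation. Even for unrelated seeds, that gives 0.71.

Excluding the seed voxels doesn't rescue us, because 4 mm smoothing and the intrinsic spread of the blood signal give their neighbours much the same fluctuations and noise. So the frontal peak of 0.7 is about what we get from self-correlation, whereas the temporal 0.4 and parietal 0.3 must come from coupling across several centimetres. This advantage is large enough to explain the entire frontal lead, and it would recur in everyone.

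Could arbitrary coordinates have manufactured the network itself? That is unlikely. Shifting the seeds a few millimetres could alter the strengths, but smoothing cannot create distant peaks, and with motion and physiological noise controlled, these are credible language regions.

We can therefore conclude that the frontal seeds fluctuate with posterior temporal and inferior parietal cortex at rest in these men, somewhat more strongly with the former. We cannot name a hub. If we seeded temporal cortex, we would expect it to top the ranking instead, and this map never measures the temporal–parietal connection. To assess hubs, we should define comparable regions across the language network, calculate all pairwise connections, omit self-connections and immediate neighbours, and compare each region's total strength or centrality.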